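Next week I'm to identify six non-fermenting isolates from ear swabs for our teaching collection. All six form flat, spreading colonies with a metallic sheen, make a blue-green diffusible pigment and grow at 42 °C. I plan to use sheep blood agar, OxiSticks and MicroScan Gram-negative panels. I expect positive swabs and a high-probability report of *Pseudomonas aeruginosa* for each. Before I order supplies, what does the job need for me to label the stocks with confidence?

A positive oxidase entry deserves a second look when it decides between *Stenotrophomonas maltophilia* and another non-fermenter. Some *S. maltophilia* isolates read positive with OxiSticks, and since the entry is part of the biotype code, MicroScan can then give them the wrong name.

My isolates don't present that choice. Blue-green pigment, together with those colonies and growth at 42 °C, is characteristic of *P. aeruginosa*, and *S. maltophilia* doesn't make that pigment. *P. aeruginosa* really is oxidase positive, and OxiSticks alone serve well for it with these panels. The ordinary procedure will do.

1. I'll streak each isolate on sheep blood agar, incubate it overnight and check that the growth is pure.
2. I'll check the expiry dates of the swabs and panels, note their lot numbers, and run our routine positive and negative oxidase controls.
3. I'll touch one swab to a well-isolated colony from each plate and read it within the time given in the insert. I'll write down what I see straight away and disregard any colour that develops later.
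4. I'll prepare each inoculum from the same plate according to the panel instructions, fill the panel and streak a purity plate.
5. After the specified incubation, I'll inspect the purity plates, read the panels and enter each oxidase result as observed.
6. I'll check that LabPro reports *P. aeruginosa* at high probability, meaning 85% or more, in agreement with the colonies. A mixed purity plate or a failed control would call for the usual repeat.
7. I'll record the biotype, probability, oxidase reading and colony description against each stock number.

The order needs to cover only plates, panels with their usual supplies, storage vials and our regular OxiSticks. With the expected results, I'll accept the identifications on one oxidase test apiece and label all six stocks *P. aeruginosa*.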